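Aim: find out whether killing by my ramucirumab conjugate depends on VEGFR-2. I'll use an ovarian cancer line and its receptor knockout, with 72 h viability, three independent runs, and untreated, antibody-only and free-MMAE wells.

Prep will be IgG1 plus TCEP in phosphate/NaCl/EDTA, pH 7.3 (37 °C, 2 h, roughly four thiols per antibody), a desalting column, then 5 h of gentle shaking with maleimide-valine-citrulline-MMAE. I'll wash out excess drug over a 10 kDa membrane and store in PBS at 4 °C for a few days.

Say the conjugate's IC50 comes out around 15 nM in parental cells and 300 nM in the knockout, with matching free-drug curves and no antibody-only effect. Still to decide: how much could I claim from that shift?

I could claim that the conjugate's killing is largely VEGFR-2-dependent at lower concentrations in this line, with the receptor conferring about 20-fold greater potency, provided the shift holds across the three runs.

The matching free-MMAE curves show that the knockout is no more resistant to the payload, and the inactive antibody-only wells show that receptor blockade alone doesn't account for the loss of viability. That leaves receptor-mediated drug delivery as the straightforward explanation.

Could reducing and capping the interchain disulfides leave me testing fragments? Four thiols means that, on average, only two of the four interchain bonds are opened. The heavy and light chains also stay together through strong noncovalent contacts, as do the two CH3 domains, and neither PBS at 4 °C nor culture medium at 37 °C will pull them apart. A denaturing gel would show separate pieces, but in solution the conjugate remains an assembled IgG, so this doesn't alter the interpretation.

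Killing of the knockout at around 300 nM is reasonable for receptor-independent exposure, such as nonspecific uptake or a little released drug over 72 h. Both lines get the same preparation, so they share that background, and it marks where selectivity runs out.

I'll report both IC50s and their ratio with confidence intervals, and write: "VEGFR-2 knockout reduced conjugate potency about 20-fold without changing sensitivity to free MMAE, indicating VEGFR-2-dependent killing in this ovarian cancer line."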